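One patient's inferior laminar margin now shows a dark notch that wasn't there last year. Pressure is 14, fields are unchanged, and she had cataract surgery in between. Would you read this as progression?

Not on this alone. With stable fields and surgery in between, my best bet is a change in the image. Clearer media can reveal an old defect, and altered scan position or magnification can move a vessel shadow onto the margin. A new focal defect is less likely, but the inferior margin is a typical site, and it can occur at 14 before fields change.

Compare the raw scans first, aligned on the vessels. A shadow runs vertically from an overlying vessel and darkens everything beneath it. A true defect disrupts the anterior laminar contour on adjacent scans, with signal preserved around it. Occasionally scleral birefringence mimics this on conventional OCT, darkening an intact margin with no vessel above. If that region was unreadable last year, you can't call the notch new.

Then repeat the scan dilated, with enhanced depth imaging and dense lines in two directions. If polarisation-independent OCT is available, see whether the notch fills in on the matching slice. Otherwise, record a persistent notch as a suspected defect, with birefringence artefact not excluded. Look for a disc haemorrhage and matching inferotemporal nerve fibre or ganglion cell thinning, remembering that cataract removal can raise measured thickness and improve fields, masking a small loss.

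If nothing corroborates it, I'd keep treatment unchanged, set a new postoperative baseline and repeat OCT and fields in four to six months, including a 10-2 for superior paracentral loss. A reproducible notch with a haemorrhage, matching thinning or a confirmed field defect would make me lower her target pressure.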